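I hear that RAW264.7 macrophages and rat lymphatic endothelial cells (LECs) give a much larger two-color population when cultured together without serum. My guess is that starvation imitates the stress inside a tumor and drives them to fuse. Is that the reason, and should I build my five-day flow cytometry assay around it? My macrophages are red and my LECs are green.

Plan around the effect, but nobody has shown that tumor-like stress causes it. For one rat line at least, about 30% of LECs turn double-positive in BSA medium, against less than 2% in 10% FBS. Fusion is the likely explanation, since some have several nuclei, though how many are viable hybrids is unclear. Starvation might instead kill LECs, reducing your denominator and leaving green debris for macrophages to eat. Such macrophages would pass a live, single-cell gate.

Let the mixture attach overnight in DMEM with 5% FBS. Wash three times with DPBS, then allow five days in serum-free, low-glucose DMEM containing 10 mg/mL low-endotoxin, fatty-acid-free BSA.

On your first run, set up co-cultures and LEC-only wells in both media. Add Hoechst and a viability dye, count live LECs and double-positive cells per well, and examine 50–100 double-positive cells alongside starved LECs.

If only the percentage increases, or green appears only in vacuoles, score just confirmed hybrids and try shorter starvation. If numbers increase and most cells have multiple intact nuclei in one evenly two-colored cytoplasm, make BSA your standard medium.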